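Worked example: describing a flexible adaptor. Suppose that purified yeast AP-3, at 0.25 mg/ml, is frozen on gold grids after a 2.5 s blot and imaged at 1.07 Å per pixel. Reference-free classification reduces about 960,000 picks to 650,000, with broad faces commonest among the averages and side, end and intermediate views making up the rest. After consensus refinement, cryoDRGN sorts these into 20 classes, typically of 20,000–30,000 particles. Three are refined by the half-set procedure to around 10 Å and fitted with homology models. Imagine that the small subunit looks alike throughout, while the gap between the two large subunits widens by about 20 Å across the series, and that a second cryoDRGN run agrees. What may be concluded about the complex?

I first ask whether anything besides movement could widen that gap by 20 Å. Broad faces are the commonest view, and dividing the data into classes could leave some directions thinly sampled, smearing each map along one axis. To explain the series, that distortion would have to be severe and differ progressively between classes. Here, side, end and intermediate views are present, and 20,000–30,000 particles is ample for a map at around 10 Å even with uneven sampling. The small subunit also gives me an internal check, since smearing on that scale should change its appearance too, yet it looks alike throughout. Some directional blurring is plausible, but I cannot see it producing this opening.

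Next I wonder whether cryoDRGN could have organised noise into an apparent motion. Agreement from a second run argues against an accident of training, although it uses the same particles. More persuasively, three subsets refine conventionally and retain a difference about twice their nominal resolution. Large helical domains can be placed at 10 Å well enough to detect such a displacement, even using homology models.

I conclude that purified yeast AP-3 is conformationally flexible, with its two large subunits adopting more closed and more open arrangements that differ by roughly 20 Å, while the small subunit keeps its shape at this resolution. I would describe the three maps as representative snapshots along that range of opening. They support movement at the level of domains, without establishing side-chain contacts, rates of interconversion or the existence of three discrete states.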